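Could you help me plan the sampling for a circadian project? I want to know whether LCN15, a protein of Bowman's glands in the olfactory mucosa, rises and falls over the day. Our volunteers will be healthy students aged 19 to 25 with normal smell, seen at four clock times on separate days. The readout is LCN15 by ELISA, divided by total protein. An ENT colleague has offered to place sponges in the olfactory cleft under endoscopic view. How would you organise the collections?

I would replace the sponges with a small head-down saline lavage. In people like your students, it yields about ten times as much LCN15 per unit total protein. A cleft sponge is precisely placed and its fluid is far richer in protein, but neither fact tells you how much olfactory secretion it holds.

At each visit, have the student kneel face down with their forehead on the floor. Put 1 mL of 37 °C saline into one nostril, wait 1 minute, and collect the fluid as they stand. Freeze it in liquid nitrogen and keep it at −80 °C. Measure total protein and dilute to 2.5 µg/mL for the ELISA. At that dilution, sponge fluid can drop below your lowest standard.

Dividing by total protein cancels the unknown saline dilution, but protein from other sources can still move the ratio, so record both measurements. Healthy people differ widely, which makes each student their own best reference. Book all four visits as lavages of the same nostril, and compare clock times within each person.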